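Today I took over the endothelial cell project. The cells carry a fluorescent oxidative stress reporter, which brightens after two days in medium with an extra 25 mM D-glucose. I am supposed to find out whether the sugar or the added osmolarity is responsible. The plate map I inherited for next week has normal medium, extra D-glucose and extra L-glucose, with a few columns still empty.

Those empty columns should get 25 mM sorbitol. L-glucose tells me whether metabolism is needed, but it shares D-glucose's reactivity and might brighten the reporter itself, so equal signals would leave osmolarity unresolved. I do not know whether it is active in these cells, and this plate will check.

I will compare each glucose directly with sorbitol, using confidence intervals. If all three raise the signal alike, I will favor osmolarity. If both glucoses exceed sorbitol while it stays at baseline, I will favor an effect of glucose that needs no metabolism.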